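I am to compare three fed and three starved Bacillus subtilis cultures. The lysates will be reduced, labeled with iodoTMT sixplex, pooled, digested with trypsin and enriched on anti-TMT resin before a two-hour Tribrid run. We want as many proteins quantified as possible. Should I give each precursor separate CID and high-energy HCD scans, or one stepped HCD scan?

Variable recovery from the resin is the obvious concern, but the channels are pooled beforehand and will share any loss.

The single scan would have to supply both sequence and quantity. Such double duty fails when the two products form under very different conditions. That happens with intact iodoTMT proteoforms: at 30/40/50%, only about a quarter of cysteine-containing identifications may give all six reporters, and even pairing 25% CID with 80% HCD reaches only about 60%.

What enters my instrument, though, has been through trypsin. Labeled peptides release reporters readily within the range of energies that sequences them, so there is no wide gap to bridge. A second scan would spend time that could go to new precursors.

I'll use one stepped HCD scan with our usual TMT peptide settings, and expect nearly complete quantification of the labeled peptides identified.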